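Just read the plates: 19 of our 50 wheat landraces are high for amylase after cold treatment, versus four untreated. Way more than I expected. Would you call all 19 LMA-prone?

Not yet. I'd call them 19 candidates, though many may well hold up. LMA is common in diverse wheat, and a cool shock is designed to expose it, so 38% is believable. Most landraces also lack the semi-dwarfing alleles Rht-B1b and Rht-D1b, which dampen expression.

Start by comparing each line with its own untreated result. If the four untreated highs are among the 19, you have 15 that look cold-inducible and four that may express LMA without a shock, as tall wheats such as Spica do. Check that your blanks and cold-treated negative controls stayed low and that the highs don't cluster by plate or bench position. Lines just over the cut-off, or resting on one spike, should be scored as uncertain.

The main alternative is sprouting, which can raise amylase before any shoot shows. It produces the same high-pI enzyme, so even an ELISA won't separate it from LMA. Look for split coats over the embryo, then cut 10 to 20 spare grains per line crosswise and assay the halves separately. LMA gives broadly similar levels in both halves, whereas early sprouting is concentrated at the embryo end. Keep the grains separate, because LMA often affects only some in a spike.

If you used an activity assay, also consider immature grain. Cooling delays ripening, so late landraces cut on a common date may retain low-pI pericarp amylase. Retest fully ripe grain or use a high-pI-specific ELISA.

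Then regrow the candidates with known positive controls and negatives such as Hartog and Janz, using at least three pots per line per treatment. Tag spikes at anthesis, give a week at 18/12°C from about 26 days later, and keep the heads dry until fully ripe. If this was a summer run, the shock may have raised even normally resistant tall wheats. That may not happen at every site, so check by repeating in mild weather. I'd call a line LMA-prone once it repeats with sprouting excluded. Include some of the low lines too, especially the earliest and latest, since they may simply have missed the sensitive window.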